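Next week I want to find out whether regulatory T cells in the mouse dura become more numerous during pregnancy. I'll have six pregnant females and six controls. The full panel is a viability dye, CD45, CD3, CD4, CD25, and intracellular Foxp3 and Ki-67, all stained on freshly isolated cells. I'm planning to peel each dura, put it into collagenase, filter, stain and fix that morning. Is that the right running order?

Dura plus intracellular staining makes me pause over when to digest. That question arises for cytokine assays, where the cells need hours in PMA and ionomycin. There, mouse dural immune cells have substantially better viability if the tissue is stimulated whole and then digested, and I would compare both orders by live counts and cytokine signal before committing animals.

But I'm staining fresh cells for Foxp3 and Ki-67. Both need fixation and permeabilization, and neither needs stimulation or a secretion blocker. With no culture step, I have nothing to reorder. Holding the duras in the incubator first would only add hours in which the cells could change.

So I'll dissect and digest straight away, alternating pregnant and control animals to keep handling times even. After filtering, I'll apply the viability dye and surface antibodies, fix and permeabilize with a transcription factor buffer, and stain the two nuclear markers. Counting beads will give me regulatory T cells per dura. I'm booking the cytometer for that afternoon and keeping the plan as written.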